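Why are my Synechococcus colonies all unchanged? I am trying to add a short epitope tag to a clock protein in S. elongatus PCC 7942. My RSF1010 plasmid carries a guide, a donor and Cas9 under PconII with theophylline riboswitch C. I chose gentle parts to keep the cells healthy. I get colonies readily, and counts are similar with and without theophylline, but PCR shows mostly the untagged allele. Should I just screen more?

A cyanobacterium with multiple chromosomes becomes fully edited only when every copy has changed, so Cas9 must be plentiful after induction as well as scarce beforehand. Your similar counts suggest weak cutting, although escape mutations can look the same. More screening fixes neither.

Pair a strong promoter with a tight switch. In Synechocystis, PconII designs reportedly edit poorly, and riboswitch C leaks despite its low output. Support is limited to a few loci in that host, so compare the following design with yours before committing.

1. Assemble Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9, in that order. Copy the leader along with the promoter. You need no LacI or IPTG.
2. Include your guide and a donor with arms of about 350 bp. Ensure that the edit destroys the guide's target.
3. Add PnrsB driving LVA-tagged MazF, because RSF1010 persists without selection. The tag limits premature toxicity. Synechocystis supplies the nickel regulators from its chromosome, so check whether you must provide them.
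4. Select without theophylline, alongside a control lacking Cas9 expression.
5. Suspend three fresh colonies separately to an OD730 of 0.2. Plate fivefold dilutions with and without 0.25 mM theophylline. A higher dose may only cost you survivors.
6. After about 10–14 days, test green, unbleached colonies for loss of the untagged allele. Restreak mixed ones on inducer.
7. Plate edited clones on nickel without antibiotic, and confirm plasmid loss individually.

Look for abundant transformants, heavy killing on induction and tagged survivors. Compare designs by multiplying the fraction surviving by the fraction of survivors edited.

Scarce transformants point to leak, while poor killing points to weak cutting or escape. Try another guide first. If the tag position prevents that, use LVA-tagged Cas9 for an overly strong guide. For a weak guide, try riboswitch E* with Ptrc weakened by the BBa_J23104 −10 box.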